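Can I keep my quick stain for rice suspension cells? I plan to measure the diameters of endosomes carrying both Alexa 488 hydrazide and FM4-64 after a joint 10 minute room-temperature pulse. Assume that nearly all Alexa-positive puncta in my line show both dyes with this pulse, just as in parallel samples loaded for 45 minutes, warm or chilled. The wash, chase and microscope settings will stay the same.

Yes, you can. Quick staining is a concern when it leaves many endosomes with only one detectable dye. That happens in Chara internodes, where over two fifths of the Alexa-positive ones lack FM4-64, and the remedy there is 45 minutes of loading on ice plus about 40 minutes at room temperature.

On your stated assumption, the parallel samples already answer the question for your rice line. Overlap is almost complete, and longer or colder loading adds nothing. Stay with your 10 minute pulse and go ahead with the diameter measurements.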